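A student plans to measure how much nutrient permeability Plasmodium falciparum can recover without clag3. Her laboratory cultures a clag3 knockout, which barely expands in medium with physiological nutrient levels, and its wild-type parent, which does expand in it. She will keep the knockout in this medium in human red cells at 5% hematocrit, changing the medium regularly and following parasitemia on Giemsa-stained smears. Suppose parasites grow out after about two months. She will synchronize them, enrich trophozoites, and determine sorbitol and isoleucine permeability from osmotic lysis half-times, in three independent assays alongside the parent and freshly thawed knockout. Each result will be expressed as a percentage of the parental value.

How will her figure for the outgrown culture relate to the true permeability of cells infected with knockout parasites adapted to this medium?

Her measurement depends on solute entering through the parasite-induced channel until the cell bursts, so permeability varies inversely with lysis half-time. The question is whether anything in culture or handling changes which cells she measures.

I first wondered about stray wild type, since the parent grows in the same laboratory and has the advantage in this medium. Even a small inoculum could take over in two months and give a value near 100%. However, that requires an actual transfer of infected cells, which separate media bottles and ordinary careful handling make unlikely. Meanwhile, a large knockout population that still replicates slowly is under strong selection for about thirty cycles, with other clag genes available to amplify or upregulate. Adaptation is the likelier explanation, and a PCR for the disrupted and intact loci would confirm identity cheaply.

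The handling step with a relevant second effect is sorbitol exposure. Synchronization kills permeable mature stages, but spares rings whatever their later permeability, so a round or two should hardly select against adapted parasites. Percoll-sorbitol enrichment, if she uses it, favors permeable cells and could slightly flatter the unadapted knockout. To distort the adapted value much, it would have to recover only an unusual minority, which is unlikely after prolonged selection for better uptake. Medium changes maintain that selection, Giemsa touches only discarded samples, and red cell and lysis buffer effects largely cancel against a parent assayed under matched conditions.

Her figure should therefore be a fair estimate of the adapted knockout's true permeability relative to the parent. For each solute, she should calculate 100 times the parental half-time divided by the outgrown culture's half-time. I would expect a value above that of the freshly thawed knockout, with the gap showing how much has been recovered, though sorbitol and isoleucine need not recover equally.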